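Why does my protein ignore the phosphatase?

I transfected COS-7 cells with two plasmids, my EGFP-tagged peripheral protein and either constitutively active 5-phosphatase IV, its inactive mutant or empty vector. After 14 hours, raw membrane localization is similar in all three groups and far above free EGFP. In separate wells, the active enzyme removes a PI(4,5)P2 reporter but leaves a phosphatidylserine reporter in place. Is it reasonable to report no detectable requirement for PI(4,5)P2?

Data like these arise when other interactions suffice to hold a protein at the membrane after PI(4,5)P2 falls. A misleading negative is possible in rapamycin systems, where the Lyn11-FRB anchor can lower localization beforehand and normalization conceals the loss. Your two-plasmid transfections contain no anchor, so that concern does not apply.

Make the ordinary comparison of 100 × M/(M + C) across your three groups, using mean membrane and cytosolic intensities from independent transfections. Your reporters confirm depletion, so you can report no detectable requirement under these conditions.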